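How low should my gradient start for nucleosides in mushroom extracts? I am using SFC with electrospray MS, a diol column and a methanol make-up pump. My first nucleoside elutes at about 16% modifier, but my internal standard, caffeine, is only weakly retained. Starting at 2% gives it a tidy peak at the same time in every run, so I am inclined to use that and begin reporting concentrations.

Concentrations reported straight from that method could differ between extracts simply because the caffeine area jumped. At 2% modifier the eluent is mostly CO2, and the spray can pulse even with your make-up pump running. Reproducible timing does not rule this out. Independent relative errors add in quadrature, so if the standard scatters three times as much as a nucleoside, their ratio is about three times as noisy as the nucleoside alone.

Let the first nucleoside set the start. Provided your 16% allows for gradient delay, try 12%, which also shortens the run.

Only preliminary evidence backs this adjustment, and the problem depends on the column and interface. Make about six injections of one spiked extract at 2% and six at 12%, then compare the relative standard deviations of caffeine, the nucleosides and their ratios. Make sure the early nucleosides still separate. Should caffeine fall into the solvent front or still make the ratios noisier than the raw areas, swap it for a labelled nucleoside that elutes among your targets.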